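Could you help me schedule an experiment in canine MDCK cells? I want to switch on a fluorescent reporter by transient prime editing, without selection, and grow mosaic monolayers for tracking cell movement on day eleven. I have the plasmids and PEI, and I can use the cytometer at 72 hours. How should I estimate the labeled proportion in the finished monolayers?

Measure replicate cultures on day eleven as well as at 72 hours. In unselected HEK293 reporter cells, the edited proportion declines considerably after the early reading, particularly with PEI, even though the edit persists and recovered cells grow normally. Gentler reagents such as Lipofectamine LTX lessen that decline.

It is absent in human induced pluripotent stem cells given Lipofectamine Stem, so your MDCK cells need their own check. A drop beyond the spread of your replicates means day three overstates your labeling. Design the tracking experiment around the day-eleven count.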